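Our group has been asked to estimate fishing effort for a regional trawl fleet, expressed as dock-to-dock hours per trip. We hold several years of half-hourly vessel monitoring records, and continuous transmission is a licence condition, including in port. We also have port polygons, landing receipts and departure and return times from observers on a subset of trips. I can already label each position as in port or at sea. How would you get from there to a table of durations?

A table built straight from those labels would probably show some pairs of trips as single long ones, and give others the wrong start or end. Licence conditions do not prevent silent units, and roughly one trip in eight can lack an in-port record at one end. Flagging these leaves them unresolved, and splitting gaps at their midpoints can turn dock time into effort.

First, delete positions implying more than 14 knots, and map where gaps occur. Polygons are enough for splitting only if gaps near ports are negligible.

Second, set provisional boundaries at a zone around each port, including floating processors. Use a 10-nautical-mile radius where vessels approach only to call, and less where there is fishing or through traffic.

Third, and most important, recover the unrecorded calls. Add the distances to port before and after each gap, divide by transit speed, and subtract that travel time from the gap. Split if the vessel was last seen inbound, was next seen outbound, and the remainder allows a stop. Near exposed ports, check speed too, to exclude passing vessels. Thresholds are local, so tune each port's against known trips.

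Fourth, identify missing ports from receipts matched on vessel, dates and fishing area. Replace any port that could not have been reached in time with the one nearest the last position.

Fifth, carry both ends to the dock. Extrapolate by distance over speed in small zones. In large zones, add mean dock-to-boundary times from unbroken tracks, separately for each port and direction. Skipping this loses about three hours per trip with 10-mile zones.

Sixth, discard fragments of about four records or fewer, and treat durations below about 200 minutes as unreliable.

Finally, compare with the observers, tolerating two reporting intervals. Plot mismatches, as handwritten times can be wrong, and examine unusually long trips, particularly those containing gaps over four hours. Score plain polygon splitting too, because direct evidence on the size of the improvement is lacking.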